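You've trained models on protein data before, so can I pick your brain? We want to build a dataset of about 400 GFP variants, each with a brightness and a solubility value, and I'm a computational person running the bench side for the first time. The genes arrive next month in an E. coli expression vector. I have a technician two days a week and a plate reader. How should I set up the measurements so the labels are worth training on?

Measure expression separately from brightness and solubility, or both labels will mostly reflect how much protein each well made. Spend the first two weeks piloting about 20 variants.

- Grow three independent colonies per variant on different days in 96-deep-well plates, about 15 plates overall. Use 0.5 to 1 mL of autoinduction medium for 24 hours at 30 °C, with breathable seals and fast shaking.
- Randomise positions, and put wild type, empty vector, and known soluble and insoluble controls on every plate.
- Record OD600, freeze the pellets, lyse with a mild detergent such as B-PER, lysozyme and nuclease, and save some total lysate. Spin at about 4,000 g for 30 minutes. Avoid sonication, which can disperse bright aggregates into the supernatant and make poor variants look soluble.
- Read fluorescence near 485/515 nm in black plates at fixed, unsaturated gain.
- Quantify GFP protein in total and supernatant by dot blot against a shared tag, denaturing both and including a standard curve. Fluorescence alone misses misfolded protein and confuses dark with insoluble.

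Solubility is then supernatant protein over total, and brightness is supernatant fluorescence per unit of soluble GFP. Check the pilot against SDS-PAGE and a tube spin above 20,000 g. The sonication bias varies between labs, so lyse a few pilot cultures both ways and confirm that detergent fully extracts your soluble control. If the constructs can still change, a HiBiT tag offers a faster luminescence readout, though it needs the same validation. If blots are too laborious, use fluorescence per OD and label it cellular brightness.

Keep raw replicates, flag values below detection as censored, and use replicate agreement to estimate your model's performance ceiling.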